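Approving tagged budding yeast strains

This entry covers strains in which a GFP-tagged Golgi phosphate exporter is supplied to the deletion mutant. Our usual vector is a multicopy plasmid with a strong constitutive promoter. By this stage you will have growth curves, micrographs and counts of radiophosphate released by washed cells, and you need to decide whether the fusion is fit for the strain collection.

1. Make two single-copy, native-promoter strains and verify their transcript levels. Overproduction can raise release as much as deletion, probably through traces of exporter at the plasma membrane.
2. Do this even if growth and Golgi localization look right, because neither excludes that pool.
3. Compare medium counts / (medium + cell counts) with wild type and the deletion. Approve fusions that restore normal release, since this demonstrates function.
4. Test the multicopy plasmid separately in wild type against empty vector. Not all transporters raise release, but an increase there indicates gain of function.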